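On a quick reading, I'd have said that neutrophils don't break down oxidation-sensitive implants, since removing nearly all of these immune cells hardly slows the process. But it practically stops when they and related cells can't make oxidants. A trickle of surviving neutrophils is possibly all it takes.

My other reading was on fly neurons killed by a death gene. They are almost gone in adults, yet much of their material persists through development, and may still restrain neighbouring branches. Both times, a convincing overall figure conceals what was left at the relevant place or moment.

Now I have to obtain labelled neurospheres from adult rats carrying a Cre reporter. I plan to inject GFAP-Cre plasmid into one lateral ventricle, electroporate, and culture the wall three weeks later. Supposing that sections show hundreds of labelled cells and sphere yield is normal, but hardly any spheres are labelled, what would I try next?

My evidence of delivery would be another overall figure, silent about the minority that I care about. If that minority is spared, it goes on functioning regardless. The bright sections would be my depleted blood or my adult fly, and the sphere founders my leftovers. I might wrongly decide that rat GFAP cells contribute little to spheres.

The fly suggests allowing more time, but adult mice argue against it. There, ventricular electroporation marks mostly the ependymal layer and essentially no sphere-forming cells, even with a GFAP promoter after eight weeks. The route is probably responsible. Marked cells give a few neurons in vivo and only fleeting 5–10-cell clusters in culture.

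For rats this is just a suspicion. I'd check for surface position and FoxJ1 staining, and passage the fluorescent clusters, which should disappear if I'm right. In that case I'd transfect rat sphere cells directly for culture-only questions. For marking in the animal, I'd use tamoxifen-induced GFAP-CreERT2, moving to mice if necessary.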